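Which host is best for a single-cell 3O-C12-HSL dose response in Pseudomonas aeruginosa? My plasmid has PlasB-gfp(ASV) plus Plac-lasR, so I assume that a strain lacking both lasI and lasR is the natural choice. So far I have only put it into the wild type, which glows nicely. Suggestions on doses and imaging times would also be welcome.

Choose ΔlasI with chromosomal lasR intact. Plac-lasR can be effectively silent in this species, and your wild type has its own receptor, so its glow proves nothing about the cassette. Experience differs among labs, so compare both mutants with solvent and 1 µM signal for six hours before trusting the double deletion.

Image for six hours or longer, since GFP(ASV) can turn over slowly, delaying both plateau and reset. Pilot log-spaced doses from 1 nM to at least 10 µM, confirm saturation, then concentrate your doses near the midpoint.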